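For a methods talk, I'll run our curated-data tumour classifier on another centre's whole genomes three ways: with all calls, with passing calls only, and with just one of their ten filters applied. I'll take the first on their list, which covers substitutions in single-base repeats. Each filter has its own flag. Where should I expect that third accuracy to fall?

You're removing one category of error, but it is defined by a context that recurs in every sample. Errors like that can matter far more than their place on a list suggests, probably because they keep pushing predictions the same way.

Your repeat filter may catch exactly such an error, so expecting a tenth of the benefit could underestimate it severalfold.

The third score could land near the fully filtered one. Removing one false substitution in guanine repeats can close about four-fifths of the gap, though this centre may have a different artefact or none that dominates. Check whether one of the 96 classes is inflated among failed calls across unrelated cancers, and whether this filter catches it. Then remove only that class's flagged calls, rescore with the same model, and divide the gain by the full gap.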